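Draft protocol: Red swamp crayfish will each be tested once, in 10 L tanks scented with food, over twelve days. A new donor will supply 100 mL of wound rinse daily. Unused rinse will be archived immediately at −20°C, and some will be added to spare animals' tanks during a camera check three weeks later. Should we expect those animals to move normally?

Comments: Habituation is no concern, because no animal is tested twice.

The draft does, however, treat processed material as spent. Processing can ruin much of a specimen while sparing the small feature that a detector recognizes. Brain sections digested with protease for microscopy can still be brightened by fresh antibodies, possibly because binding sites persist.

Here the processing is freezing and the detector is a crayfish. The spare animals may slow down, and the daily killing may be needless. Northern crayfish rinse can provoke alarm after about a month frozen, even diluted to one donor per 10 L. Nobody knows why, and findings vary between labs, so for your species this remains a suspicion.

1. Compare fresh rinse, frozen rinse and water, diluting both rinses tenfold.
2. If frozen rinse performs well, pool three donors instead of using twelve separately, and freeze single-day portions immediately.
3. Thaw and dilute one daily, delivering 20 mL per tank within 3.5 hours.
4. Spread water controls across the study to reveal fading.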